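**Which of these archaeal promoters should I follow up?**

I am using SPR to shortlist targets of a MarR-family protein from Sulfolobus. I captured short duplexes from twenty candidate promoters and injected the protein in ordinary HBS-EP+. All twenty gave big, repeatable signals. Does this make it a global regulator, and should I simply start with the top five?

Check for cysteines before ranking anything. Even one per monomer can make oxidized MarR protein respond on every duplex, probably through disulfide-linked multimers, and your buffer contains no reductant. If it has one, pre-reduce the protein and repeat with fresh 1 mM DTT in running and sample buffers. Leave concentration, salt and competitor unchanged for now. If only a few promoters still bind, pursue those and include DTT from the outset next time. Evidence across the family is thin, so if nothing changes, investigate electrostatics, aggregation and surface binding.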